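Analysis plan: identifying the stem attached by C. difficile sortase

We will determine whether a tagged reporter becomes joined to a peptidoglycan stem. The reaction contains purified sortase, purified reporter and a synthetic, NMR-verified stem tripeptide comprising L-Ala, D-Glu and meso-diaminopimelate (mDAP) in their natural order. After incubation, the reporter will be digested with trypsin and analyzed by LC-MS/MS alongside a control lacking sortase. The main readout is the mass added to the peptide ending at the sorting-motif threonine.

Residue order would be in doubt if anchors were released from intact cells with CD27L, because those stems can lack L-Ala and carry their only alanine at the C terminus. Our stem is supplied as a defined compound and never meets a wall hydrolase, so we will assign it conventionally. We will search for an addition of 372.164 Da, the sum of Ala (71.0371), Glu (129.0426) and mDAP (172.0848). A match localized to the threonine and absent from the control will be reported as the tripeptide beginning with L-Ala.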